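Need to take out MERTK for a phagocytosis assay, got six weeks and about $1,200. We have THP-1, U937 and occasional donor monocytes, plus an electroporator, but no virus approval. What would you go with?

I'd electroporate Cas9 ribonucleoprotein into THP-1 and use the knockout pool. It needs no virus and fits six weeks, whereas growing and validating clones probably won't.

Budget roughly $300 to $450 for two or three synthetic sgRNAs against early coding exons plus a control, $200 for Cas9, $300 for a flow antibody, and the rest for buffer and sequencing.

- In week one, order reagents and confirm that your differentiated cells express surface MERTK, since undifferentiated THP-1 have little. Try 25 to 50 ng/mL PMA for 48 hours, then a rest in fresh medium with 100 nM dexamethasone for 24 to 48 hours. Test U937 alongside, with donor macrophages as a positive control if available. Only edit a line with clear expression under your assay conditions, even if a knockdown in it has been published, because stocks differ and removing a barely expressed receptor will probably tell you nothing.
- In week two, complex about 40 pmol Cas9 with 100 pmol sgRNA for 15 minutes at room temperature. Electroporate 200,000 log phase cells using your instrument's THP-1 settings, trying the guides singly and together.
- In week three, sequence across the cut sites and estimate editing with ICE or TIDE. Expand pools with at least 70 to 80% knockout and freeze some.
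- In weeks four to six, differentiate, confirm protein loss and run the assay on two independent pools.

If editing is low, electroporate the pool again. Switch to U937 if they express MERTK better, or if they express it clearly and THP-1 survive the pulse poorly. The fallback is 25 to 50 nM siRNA in donor macrophages, assayed at about 72 hours, which also makes a good primary cell confirmation, though donor supply makes it a risky main plan. An inhibitor such as UNC2025 is a quick cross-check, but it also hits FLT3.

Use apoptotic cells as the cargo, ideally labelled with pHrodo, and include serum or Gas6, because MERTK needs Gas6 or protein S to bridge to phosphatidylserine. Plain beads or bacteria may show no phenotype even with a perfect knockout. A cytochalasin D well will give you the background from binding without uptake.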